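A proliferation screen is supposed to find T cell receptor chains that let cells attack a tumour. From my reading, it throws some away, since cells can kill without measurably multiplying, possibly for want of extra stimulation. The general weakness is that the score depends on something a successful candidate needn't do.

Now for my own experiment.

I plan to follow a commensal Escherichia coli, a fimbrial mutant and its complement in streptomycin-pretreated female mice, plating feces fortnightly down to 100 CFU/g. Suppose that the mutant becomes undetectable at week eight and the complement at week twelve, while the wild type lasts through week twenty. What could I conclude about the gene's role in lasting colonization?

I would be scoring one behaviour and drawing conclusions about another, which lets real positives slip into the negative column. Carriage is my equivalent of killing, and shedding my equivalent of division. I might wrongly write that the mutant was cleared and that restoring the gene only delayed clearance.

The immunologists' explanation doesn't transfer, and why feces miss carriage is unknown. But strains absent from pellets this long can still be in gut contents, sometimes at 1,000 to 10,000 CFU/g, and the complement could equal the wild type there. Pellets alone would let me report only the duration of detectable shedding.

To say more, I must keep the negative mice until week twenty and necropsy everyone. I'll take a final pellet, plate weighed contents from the proximal small intestine, ileum, cecum and colon separately, and compare loads and the fraction of positive mice in each region before ruling on rescue.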